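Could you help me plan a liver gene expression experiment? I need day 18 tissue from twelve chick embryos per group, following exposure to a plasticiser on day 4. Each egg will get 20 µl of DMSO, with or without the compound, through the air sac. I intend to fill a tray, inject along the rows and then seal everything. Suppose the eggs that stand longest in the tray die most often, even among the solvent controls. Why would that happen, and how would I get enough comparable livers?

That pattern would match practical experience. Early chick embryos dosed with DMSO through the air sac die more often if the egg remains upright, and a few minutes is enough to matter.

The reason has not been established. The embryo may float just under the air sac and meet concentrated DMSO there. Alternatively, the posture and the pooled liquid may strain it physically, whatever the solvent. Seeing your pattern would not distinguish these ideas, so do not rely on diluting or replacing the DMSO.

For your study, the losses would cost more than tissue. If groups wait for different times, their livers come from survivors of different handling, which muddles the expression comparison. Here is the plan I would use.

1. Incubate the eggs on their sides, with turning, up to day 4. Candle them and randomly assign healthy embryos to groups, including an uninjected group.
2. Set out the solutions, melted paraffin wax and a horizontal rack before lifting any egg.
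3. Hold one egg blunt end up, pierce the shell over the air sac and deposit 20 µl on the inner shell membrane.
4. Seal the hole and lay the egg on its side at once. Do not pick up another until this one is down. This is the essential change from your tray plan.
5. Alternate among groups as you work, treating solvent controls in exactly the same way.
6. Continue horizontal incubation with turning, record deaths by group and collect livers on day 18.

Handled like this, roughly nine in ten initially healthy embryos reach day 18, before any harm from the compound. That figure comes from routine use and does not tell us how many are saved compared with waiting. Start with about sixteen healthy embryos per group, add more at doses you expect to be toxic, and finish each egg individually.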